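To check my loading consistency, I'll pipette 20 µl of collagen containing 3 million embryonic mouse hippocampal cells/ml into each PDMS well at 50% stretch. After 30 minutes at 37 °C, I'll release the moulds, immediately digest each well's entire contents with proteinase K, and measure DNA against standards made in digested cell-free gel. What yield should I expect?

Collagen background would be the obvious concern, but your matched standards cover it. More interesting is that you deform a solid with cells locked inside, which probably exposes them to damaging force. Neurons released this late mostly die over the following three days, so a culture experiment would need release at about five minutes.

For that to affect a result, though, the measurement has to depend on their later health. You lyse everything straight away, and a doomed cell contains as much DNA as a healthy one.

Proceed as written. Each well receives 60,000 cells, so at roughly 6 pg per cell, expect about 360 ng. The scatter between wells will reflect your loading and assay precision.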